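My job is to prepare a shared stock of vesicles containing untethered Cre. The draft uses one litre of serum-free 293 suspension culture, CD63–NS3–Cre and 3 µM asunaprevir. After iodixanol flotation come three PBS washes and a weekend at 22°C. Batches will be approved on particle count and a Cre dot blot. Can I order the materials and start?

All the release in this draft is meant to occur after the material has left the cells. Whenever processing is deferred like that, I need evidence that it still happens in the purified preparation. Otherwise I can collect plenty of unfinished product, and a measurement of total protein will never tell me.

For this fusion, the evidence points the wrong way. Cre loaded under the inhibitor stays nearly all tethered, and 72 hours at 22 or 37°C frees no appreciable extra. My dot blot would pass the stock regardless. Could three washes rescue it? I cannot count on that, since cleavage stalls even in vesicles that have never seen the drug. Why it stalls is unknown.

I will rewrite the draft to produce without asunaprevir. The protease appears slow enough that some intact fusion reaches forming vesicles and sheds its Cre there. I will harvest at 48 hours, purify at 4°C and store at −80°C, with no weekend on the bench. A western blot will replace the dot blot, with a small inhibited culture marking the fusion about 60 kDa above free Cre. For each batch I will record free signal divided by free plus fusion, along with free Cre per particle.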